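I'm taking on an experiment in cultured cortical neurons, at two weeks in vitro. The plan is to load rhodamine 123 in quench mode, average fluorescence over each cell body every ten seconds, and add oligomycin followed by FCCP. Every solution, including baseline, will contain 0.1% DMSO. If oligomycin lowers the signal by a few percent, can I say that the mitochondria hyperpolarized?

A solvent effect is the obvious worry, but the DMSO concentration never changes. What bothers me more is that I'm perturbing the same structures that I depend on to display the answer. If their ability to display it changes, I'll misread that as a change in the underlying state. I think of alpha-synuclein knockout mice, which can walk poorly after spinal injury despite better fibre survival, probably because weak dopamine drive keeps those fibres from showing their worth.

My display works only while quenched mitochondria emit a constant amount, leaving cytosolic dye to explain any change. If they provide most of the light, a tiny loss in their brightness could account for my whole response, and I'd report a gain in potential that wasn't there.

Oligomycin can do exactly this in insulinoma cells, and reproducibly. I don't know that it does in neurons, so I need to check before claiming anything. I'll image at 60×, high-pass filter, and make a maximum projection through time to find nuclear areas that stay clear of mitochondria. Their unfiltered, background-subtracted intensity over baseline will be my potential trace, and FCCP should raise it. I'll plot filtered mitochondrial and cell-body signals beside it. If only those two fall, I won't report hyperpolarization.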